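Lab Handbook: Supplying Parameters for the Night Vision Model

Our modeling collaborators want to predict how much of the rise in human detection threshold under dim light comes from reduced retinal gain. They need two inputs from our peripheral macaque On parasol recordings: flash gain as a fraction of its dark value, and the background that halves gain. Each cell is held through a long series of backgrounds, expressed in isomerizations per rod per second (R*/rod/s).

1. Use fresh tissue and complete the dark series, at several flash strengths, before any background. Weak responses are nonlinearly suppressed in darkness, and apparently less so after even nonbleaching light. Later dark values can inflate the denominator, making the model attribute too much loss to the retina.
2. Record at 0.05 R*/rod/s immediately, then after every test, with the same flashes. This working reference gives linear responses, whereas revisiting darkness can disguise rundown. How quickly the original dark state returns is uncertain.
3. Let gain plateau, subtract each preflash baseline, and divide by flash strength. Maintained firing settles too slowly to guide timing.
4. Discard stretches with sustained reference shifts exceeding trial uncertainty, because the model would treat drift as adaptation.
5. Estimate the halving background I0 from G = Gmax/(1 + I/I0), where I is background intensity. Let Gmax vary, since dark gain falls slightly short of it.
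6. Send gains relative to both initial darkness and the reference, with the dark flash strength. Explain that dark-normalized values just above one are expected, so that nobody clips them.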